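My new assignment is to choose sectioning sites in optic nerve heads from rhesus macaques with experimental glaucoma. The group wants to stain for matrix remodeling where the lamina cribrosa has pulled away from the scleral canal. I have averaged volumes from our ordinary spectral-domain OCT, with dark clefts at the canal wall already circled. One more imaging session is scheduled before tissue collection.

Before committing tissue, I need to know that these clefts are physical. Macaque sclera is birefringent collagen too, and our scanner detects only one polarization component. An attached insertion could therefore look dark, however many frames we average, and I might stain intact tissue as a lesion.

The best use of the last session is a dense volume on a system with polarization-diversity detection and balanced reference powers. From its two complex signals I will compute |E1 + E2|², which resembles our present images, and find each circled cleft there first to be sure of the slice. Then I will view that slice as |E1|² + |E2|², which is independent of polarization. Clefts that fill in come off my list. Those that remain, unshadowed and consistent on paired en face views, get priority.

I do not know how often this happens in macaques, so the paired images will have to tell me. If we cannot borrow a system, I will label the sites as suspected disinsertions, birefringence artifact not excluded, pending histology.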